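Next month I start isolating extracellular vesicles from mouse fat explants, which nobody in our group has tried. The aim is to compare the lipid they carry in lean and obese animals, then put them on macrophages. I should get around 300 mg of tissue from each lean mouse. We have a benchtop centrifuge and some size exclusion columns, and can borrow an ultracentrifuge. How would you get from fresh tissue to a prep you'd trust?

I'd use short explant culture, ultrafiltration and size exclusion. Your main contaminants will be lipid droplets and lipoproteins, so practice on spare tissue first. Expect to pool two or three lean mice per replicate for both lipidomics and macrophage work.

1. Take the same depot from every mouse, remove lymph nodes and weigh it. Keep it warm, cut it into 2 to 3 mm pieces and wash well. Skip collagenase, which adds debris.
2. Culture about 100 mg per mL in serum-free, phenol red-free DMEM with antibiotics. Replace the medium after an hour, then collect for 16 to 24 hours. Check LDH release, since obese fat is more fragile.
3. Strain out the tissue, then spin at 300 g for 10 minutes, 2,000 g for 15 minutes and 10,000 g for 30 minutes. Draw from beneath the fat layer each time. Keep the last pellet if large vesicles interest you.
4. Concentrate on a rinsed 100 kDa filter to your column's loading volume, often 0.5 mL. Elute in filtered PBS, and profile every fraction for particles and protein on the first run.
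5. Check size, count and electron microscopy. Blot for CD9 or CD63 and TSG101, with calnexin, ApoB and perilipin 1 to flag possible contamination. Perilipin can also be real cargo.
6. Freeze lipidomics aliquots at minus 80 °C in low-binding tubes, and add internal standards before extraction. Use fresh vesicles on macrophages where possible, starting around 1,000 to 10,000 particles per cell for 6 to 24 hours.

Carry tissue-free medium through everything as your lipid blank and macrophage control. Also test the later protein fractions, and check endotoxin. Report results both per particle and per gram, since obese fat has fewer adipocytes per gram.

Borrow the ultracentrifuge for an iodixanol gradient if ApoB or droplets persist. Pelleting at 100,000 g is a reasonable fallback, but can lose buoyant, lipid-rich vesicles.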